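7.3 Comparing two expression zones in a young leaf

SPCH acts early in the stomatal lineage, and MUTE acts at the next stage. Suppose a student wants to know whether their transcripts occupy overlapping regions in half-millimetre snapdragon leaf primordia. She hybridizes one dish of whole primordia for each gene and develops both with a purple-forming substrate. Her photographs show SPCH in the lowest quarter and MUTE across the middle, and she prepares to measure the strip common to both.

That strip may underestimate the overlap, because chromogenic staining can leave dispersed SPCH cells above the base invisible. Boundary mapping calls for amplified fluorescence, even with one probe per dish. Quench and block the hybridized tissue, label the probe with primary and peroxidase-coupled secondary antibodies, and deposit fluorescent tyramide. Outline the walls with 1% Calcofluor White in ClearSee for two days, then optically section whole primordia by confocal microscopy. Score epidermal cells bearing dot clusters that sense controls lack. Divide their distances from the base by primordium length, and compare the two genes' ranges.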